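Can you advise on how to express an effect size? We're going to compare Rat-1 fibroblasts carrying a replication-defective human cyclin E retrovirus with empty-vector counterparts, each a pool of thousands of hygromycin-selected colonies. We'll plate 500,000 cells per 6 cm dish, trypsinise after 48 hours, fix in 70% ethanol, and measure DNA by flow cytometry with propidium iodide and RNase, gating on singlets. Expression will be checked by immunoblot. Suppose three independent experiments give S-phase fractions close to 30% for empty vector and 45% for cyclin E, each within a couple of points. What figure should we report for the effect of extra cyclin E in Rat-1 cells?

Let's ask what separates our two pools besides cyclin E. Infection and hygromycin selection could shift the cell cycle, but both pools went through them, and thousands of colonies average out insertion sites and clonal quirks. For the baseline to mislead us, the empty vector would need a lasting effect that the cyclin E vector lacks, and a large one to explain 15 points. That is unlikely in recovered, resistant pools, and 30% is an ordinary S-phase fraction for growing fibroblasts.

Would density cancel too? After 48 hours we might have roughly two million cells per dish, so crowding could begin to lower the S fraction. But we seed both alike, and cyclin E typically shortens G1 with little change in doubling time, so densities should be similar. We can confirm at harvest that both are subconfluent. Staining and singlet gating are shared, and each histogram has its own G1 peak as a reference.

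So we report that cyclin E raised the S-phase fraction by about 15 percentage points, from 30% to 45%, relative to empty vector, with a confidence interval from the three paired differences. We can also give this as 1.5-fold. It describes the share of cells in S phase and does not imply 50% faster proliferation.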